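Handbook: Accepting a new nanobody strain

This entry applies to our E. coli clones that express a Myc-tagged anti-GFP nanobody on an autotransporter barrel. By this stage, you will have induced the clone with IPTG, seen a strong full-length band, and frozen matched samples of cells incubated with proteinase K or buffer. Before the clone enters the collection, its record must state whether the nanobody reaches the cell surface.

1. Blot both samples for Myc and soluble periplasmic SurA. Difficult fusions can let protease inside, nearly halving SurA while OmpA stays almost intact.
2. Divide treated by mock signal for each protein, so that their losses can be compared.
3. Credit exposure only if the nanobody fraction remaining is clearly below SurA's across replicates. Otherwise record "not demonstrated", since leakage could explain the entire drop.
4. Confirm by staining unpermeabilized cells beside displayed and periplasmic controls, because this locates the cargo without relying on digestion.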